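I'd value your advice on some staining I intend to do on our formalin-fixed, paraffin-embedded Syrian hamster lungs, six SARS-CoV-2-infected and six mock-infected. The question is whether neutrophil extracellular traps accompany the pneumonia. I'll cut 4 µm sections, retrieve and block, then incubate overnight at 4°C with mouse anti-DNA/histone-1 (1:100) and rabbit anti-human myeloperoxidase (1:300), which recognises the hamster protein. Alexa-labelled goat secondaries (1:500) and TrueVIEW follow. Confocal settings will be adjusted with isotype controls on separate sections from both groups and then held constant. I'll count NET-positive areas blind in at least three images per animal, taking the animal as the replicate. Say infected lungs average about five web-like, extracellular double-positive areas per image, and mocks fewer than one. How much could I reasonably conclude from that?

The DNA/histone antibody marks chromatin and myeloperoxidase marks neutrophil granule material, so an intact neutrophil shows a compact nucleus within stained cytoplasm, while a NET shows both together in extracellular strands. Could inflamed lung fake that through autofluorescence or secondary antibody sticking to hamster immunoglobulin? Your isotype controls include infected tissue, so they would reveal either, and diffuse background would hardly form double-positive webs. With fixed settings, blind counts and six animals per group, five against fewer than one is convincing if it holds across animals. You could reasonably conclude that NETs accompany the pneumonia and are much more abundant than in mock lungs. Whether they worsen it is a separate experiment.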